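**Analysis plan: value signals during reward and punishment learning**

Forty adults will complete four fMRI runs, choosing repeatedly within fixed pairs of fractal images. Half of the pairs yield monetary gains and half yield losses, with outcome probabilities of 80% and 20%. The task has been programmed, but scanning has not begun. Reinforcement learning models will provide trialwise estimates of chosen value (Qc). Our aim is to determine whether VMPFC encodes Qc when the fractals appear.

We will obtain a 50–100% confidence judgement after each choice, ahead of feedback, and enter it alongside Qc in the primary GLM. Because confidence covaries with both Qc and VMPFC activity, a model lacking it could overstate value coding.

Both variables will modulate a single fractal-onset regressor spanning gains and losses, with no serial orthogonalisation. To permit comparison, each will be z-scored by participant and run. We will not standardise by condition, as that would erase the higher confidence typical of gain trials. Response, rating and feedback events will be modulated by response side, cursor displacement and prediction error, respectively. Qc will come from the best-fitting learning model, verified against the learning curves, because noisy values would favour confidence.

Coefficients averaged over an independent VMPFC mask will undergo one-sample t-tests and a paired comparison. We will conclude that VMPFC carries value information beyond confidence only if Qc remains significant. We will also report the correlation between the predictors, as substantial overlap reduces precision. A nonsignificant Qc will not be interpreted as absence of value coding, and conclusions will be restricted to tasks with ratings.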